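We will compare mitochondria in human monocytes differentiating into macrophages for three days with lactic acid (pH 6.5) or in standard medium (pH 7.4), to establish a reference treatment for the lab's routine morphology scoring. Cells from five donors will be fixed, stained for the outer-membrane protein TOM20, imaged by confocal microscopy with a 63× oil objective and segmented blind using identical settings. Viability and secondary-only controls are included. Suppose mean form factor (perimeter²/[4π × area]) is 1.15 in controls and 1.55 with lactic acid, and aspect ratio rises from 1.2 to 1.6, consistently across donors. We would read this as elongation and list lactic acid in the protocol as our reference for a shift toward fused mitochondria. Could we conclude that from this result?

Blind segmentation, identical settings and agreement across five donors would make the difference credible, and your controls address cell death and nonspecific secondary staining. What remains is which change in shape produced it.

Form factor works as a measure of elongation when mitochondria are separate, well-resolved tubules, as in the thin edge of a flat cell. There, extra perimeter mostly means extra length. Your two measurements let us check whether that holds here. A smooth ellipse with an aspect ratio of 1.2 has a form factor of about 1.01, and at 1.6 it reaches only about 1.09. A smooth ellipse would need an aspect ratio of about 3.1 to score 1.55, so uniform stretching fits poorly. What else could raise both numbers from such a round starting point?

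Your controls sit close to the minimum form factor of 1, so almost any deformation increases it. Fragmentation lowers the score when tubules break into dots, but a dot that buds or pinches in two becomes a dumbbell. Two equal touching circles score 2 and are twice as long as they are wide. A confocal, resolving roughly 0.25 µm, could blur the neck or merge the freshly separated daughters. If about half the objects looked like that and the rest resembled controls, both means would be near 1.6. Your result could therefore accompany fission, the opposite of what the reference is meant to show.

A minority of true tubules could give similar averages, and geometry cannot tell us which happened. Report only that the segmented objects became less circular, and leave lactic acid out of the protocol for now. To establish the direction, compare mitochondrial size distributions by electron microscopy on day three in both conditions. Smaller profiles would support fragmentation, whereas longer, continuous ones would support elongation.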